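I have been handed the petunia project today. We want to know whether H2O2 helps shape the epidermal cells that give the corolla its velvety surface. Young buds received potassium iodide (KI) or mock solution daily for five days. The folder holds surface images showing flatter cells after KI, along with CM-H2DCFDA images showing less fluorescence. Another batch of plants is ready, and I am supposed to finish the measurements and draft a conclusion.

I could credit the flattening to H2O2 loss only if other things stayed put. In mature Arabidopsis petals, repeated KI raises the superoxide signal, perhaps by lifting a restraint imposed by H2O2. I cannot assume petunia does likewise. Reports are mixed, and KI can lower that signal in roots that overproduce reactive oxygen species. I need to check at our dose and schedule.

I will treat mock, KI and 5 mM n-propyl gallate groups, the last to confirm that scavenging superoxide dims its stain. Matched corolla pieces will get 30 minutes in either 40 µM dihydroethidium (DHE) for superoxide or 10 µM CM-H2DCFDA, with three washes after the latter. KI pieces may be brightest with DHE, so I will set that gain on them and the other on mock, check all groups and lock both.

For each dye, I will divide background-subtracted treated intensity by mock. If DHE exceeds one while CM-H2DCFDA falls, my draft will say that either change, or both, could flatten the cells.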